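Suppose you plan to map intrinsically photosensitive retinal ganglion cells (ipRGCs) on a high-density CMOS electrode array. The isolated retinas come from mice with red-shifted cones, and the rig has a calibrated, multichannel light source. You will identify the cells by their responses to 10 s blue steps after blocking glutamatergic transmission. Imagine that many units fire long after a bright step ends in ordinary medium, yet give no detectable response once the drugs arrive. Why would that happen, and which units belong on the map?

An electrode array reports spikes, so it cannot reveal a melanopsin current too weak to change firing. Silence under drugs therefore does not exclude melanopsin. In red-cone mouse retina, blockade with 10 s steps can miss about two thirds of putative ipRGCs.

Many of the missed responses depend on melanopsin, but why blockade loses them is unsettled. It may favour M1 cells, while weaker currents in other subtypes only modulate synaptically driven firing. Alternatively, the extra units may receive melanopsin signals indirectly.

Lingering firing alone does not identify these units. A drug-free spectral comparison can find them, although it can miss most blockade-positive cells, so combine the two.

1. Prepare melanopsin-high and melanopsin-low spectra that excite cones equally. Make both bright enough that transient rod saturation is expected.
2. Before any drugs, interleave ten 10 s steps of each from darkness, 80 s apart. This adds about 30 minutes. Pass units with greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) and no equivalent increase at onset.
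3. Add 80 µM DNQX and 130 µM DL-AP4. Deliver ten 10 s steps of 460 nm light, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s.
4. Slide a 10 s window from onset to 15 s after offset. Pass units whose peak firing exceeds the 10 s pre-step baseline (t-test, p < 0.0025).
5. Map units passing either test as putative ipRGCs, marking the groups separately. Requiring both discards nearly all of them.

Limited evidence suggests that roughly a third of each test's positives could be false. Estimate that share in melanopsin knockouts, which also expose rod and cone artefacts.

Results differ between labs, so begin with a few retinas. Add 60 s steps under blockade, and shuffle the high and low trial labels to estimate chance passes. Drop the spectral test if spectral-only units do not exceed chance, and lengthen the blockade steps if that recovers most of them. Otherwise, build the map from both tests.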